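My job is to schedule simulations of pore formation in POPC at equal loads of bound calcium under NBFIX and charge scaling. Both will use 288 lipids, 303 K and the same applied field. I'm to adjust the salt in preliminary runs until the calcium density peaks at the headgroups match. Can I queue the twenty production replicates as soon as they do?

Pore formation is notoriously sensitive to patch size, but that is the same on both sides. The calibration gives me more pause, because it assigns everything at one position to one owner. When a signal can't be split between a structure and what adjoins it, the structure gets too much credit. In dye recordings of mouse hearts, the thin right ventricle can seem to activate late, probably because light from the septum behind it is mixed in.

My stray light would be hydrated calcium lying level with the coordinated calcium. On phosphatidylcholine, NBFIX can reproduce the other model's peak with far fewer ions touching lipid. Every replicate would then compare unequal loads that I had labelled equal.

The queue must wait for a calibration by contact. At several salt levels, I'll tally distinct ions within 0.325 nm of any phosphate or ester carbonyl oxygen, and plot the average per lipid against bulk concentration. For that I'll use 55.5 M times the ion-to-water ratio farthest from the membrane. I'll pick equal loads from those curves, note the higher bulk concentration that NBFIX needs, and then submit.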